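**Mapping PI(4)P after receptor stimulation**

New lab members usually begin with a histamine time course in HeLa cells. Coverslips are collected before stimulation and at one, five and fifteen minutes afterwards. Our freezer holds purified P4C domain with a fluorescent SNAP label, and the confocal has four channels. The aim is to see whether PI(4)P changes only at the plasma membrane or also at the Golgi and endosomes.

Recombinant P4C labels all three of these pools in the same cell when applied in cold saponin after warm fixation. PI(4)P antibodies need digitonin for the Golgi and saponin for the surface, but copying that arrangement here doubles the coverslips and separates measurements that belong together. Run a single series.

1. Stop each time point with 4% paraformaldehyde plus 0.2% glutaraldehyde in PBS, taken from a 37°C bath. Let it stand for 20 minutes at room temperature to stabilize membranes.

2. Give two rinses and 20 minutes in 50 mM ammonium chloride in PBS, which quenches reactive aldehydes.

3. Set the dish on ice and wash with chilled PIPES buffer (10 mM PIPES, pH 7.2, with 10 mM NaCl and 1 mM MgCl₂), so that cells are cold before meeting detergent.

4. Incubate on ice for 45–60 minutes in the same buffer with 5% BSA, 0.5% saponin and 500 nM probe. This one mixture blocks, permeabilizes and stains, and it reaches the Golgi too.

5. Remove free probe with three cold washes. Hold the rest in place with 2% paraformaldehyde, allowing 10 minutes on ice and another 10 at room temperature before quenching, rinsing and mounting.

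6. Use the remaining channels for markers that define the three compartments. Follow each background-corrected mean over time, along with the per-cell Golgi-to-surface ratio. These are relative measures of free lipid, as detection efficiency may vary by organelle.

7. Verify the pools on your first run, because existing support is largely qualitative. Given separately at 100 nM for 30 minutes, GSK-A1 should mainly fade the surface, PI4KIIIβ-IN-10 the Golgi, and PI-273 the endosomes and part of the Golgi.

8. Confirm that processing retains the pattern by viewing dim GFP-P4C cells alive and again afterwards. High expression can block staining altogether.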